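How much does a strain's label leave out?

The fungus Neurospora normally mutates duplicated DNA during sex. Yet Mauriceville, a wild isolate widely used for mapping, barely does so, probably because one gene is defective. Count it as a normal parent and you underestimate the typical mutation rate.

The bacterium Bacillus subtilis WB800 has old cloning vector DNA in its chromosome, unlisted in its usual genotype. A PCR test for a newly introduced plasmid can therefore be positive in cells that never received one.

Both stocks are trusted for something nobody checked, and their peculiarities become results.

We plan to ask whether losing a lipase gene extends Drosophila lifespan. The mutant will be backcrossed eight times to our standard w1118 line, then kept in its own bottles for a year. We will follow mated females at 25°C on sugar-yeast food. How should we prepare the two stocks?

Here too, a familiar stock defines normal, so anything peculiar to it will be credited to the experiment.

| Trusted stock | Hidden property | Misreading |
|---|---|---|
| Mauriceville | Weak mutation machinery | The typical rate is low |
| WB800 | Resident vector DNA | Transformation worked |
| w1118 | Possible infection | The mutant is long-lived |

Nora virus is common in fly stocks, often symptomless, and probably shortens life, though the evidence is correlational. An infected control could give an ordinary mutant an apparent 30–60% gain. Unlike the two genetic oddities, it spreads in feces, so backcrossing does not control for it and a cure may not last.

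Allow at least two generations. Test every stock by RT-qPCR, using flies at least three weeks old. If any is positive, soak embryos of all lines in 3% bleach for three minutes and rinse twice in distilled water. Restore bacteria from fresh food or cultures, never from untested flies' feces. Retest the descendants, handle clean stocks separately, and test aged flies from every cohort.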